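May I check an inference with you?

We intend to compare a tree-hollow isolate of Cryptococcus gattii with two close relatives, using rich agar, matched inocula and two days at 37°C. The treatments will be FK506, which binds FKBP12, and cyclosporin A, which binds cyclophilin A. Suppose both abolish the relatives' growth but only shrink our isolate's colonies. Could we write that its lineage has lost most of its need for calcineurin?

Ask how far your two lines of evidence really travel separately. Results that pass through one bottleneck are distorted together. People who reconstruct ancient proteins can date a mutation too early in every alternative reconstruction, because all draw on the same sparse set of sequences.

The bottleneck for you is getting enough active drug into this particular isolate. Separate binding proteins don't guarantee that, and neither does success in its relatives. Why both drugs can fall short is unresolved, but you might announce an evolutionary loss that never happened.

Treat the smaller colonies as a probable lower bound on dependence, and anticipate a stronger defect from deletion. Obtain two independent catalytic-subunit mutants in all three backgrounds, and compare each with its untreated parent, allowing for defects at 24°C. A real difference may remain, but agar can exaggerate it. Claim reduced dependence only if it persists in triplicate shaken cultures followed for up to 96 hours.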